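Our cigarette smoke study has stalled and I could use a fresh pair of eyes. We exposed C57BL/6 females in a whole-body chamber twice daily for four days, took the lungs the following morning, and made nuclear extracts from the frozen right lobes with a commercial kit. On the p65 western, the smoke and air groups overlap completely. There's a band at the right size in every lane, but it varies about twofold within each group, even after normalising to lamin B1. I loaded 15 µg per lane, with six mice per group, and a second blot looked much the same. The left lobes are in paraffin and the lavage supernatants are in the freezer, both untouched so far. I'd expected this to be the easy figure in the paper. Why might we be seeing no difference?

Most likely you harvested after the signal had passed. Nuclear p65 often peaks within an hour or two of a stimulus, then newly made IκBα returns it to the cytoplasm, so little may remain by morning.

Dilution is the next suspect, because a response in airway epithelium or macrophages gets averaged across the whole lung. Frozen tissue also fractionates poorly, and since most p65 is cytoplasmic, a little carryover could produce your twofold scatter without lamin B1 correcting it. Reprobe your membranes for tubulin or GAPDH. If that tracks with p65, contamination is probably driving the variation. I wouldn't run a third blot of these extracts.

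The other possibility is that the exposure was too mild, so start with ELISAs for CXCL1 and CCL2 on the lavage, run neat. An increase tells you the smoke worked and points to the p65 measurement as the problem. A flat result is less decisive, as chemokines also fall overnight, so stain the paraffin sections for Ly6G too. If neutrophils are also unchanged, check the chamber's particulate records and measure carboxyhaemoglobin immediately after an exposure before committing more mice.

If there is inflammation, the left lobes may still give you your figure. Stain for p65 and score the percentage of positive nuclei blind, separately in airway epithelium and macrophages. Smoke-exposed macrophages are autofluorescent and contain brown pigment, so a red chromogen is easier to read. Should p65 be flat there too, RNAscope for Cxcl1 and Nfkbia may reveal a localised response, though that shows target gene expression rather than translocation.

If the paper needs direct evidence of activation, repeat with harvests about one and four hours after the last exposure, with matched air controls and a couple of mice taken one to two hours after 10 µg of intranasal LPS. Prepare nuclei from fresh, perfused lung, wash the pellet an extra time, and keep a lobe for qPCR and the lavage cells for differential counts.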